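Measurements that share a vulnerable step tend to go wrong together. A targeted mouse gene, for example, may retain an unwanted normal copy next to the engineered one. In heterozygotes, Southern blots and sequencing can both miss it, because they examine only local structure and normal sequence is expected from the other chromosome.

Cell biologists run a comparable risk when timing the export of proteins released from a molecular hook. Prolonged starvation can delay such a reporter although other assays find transport normal. If slow unhooking is responsible, which remains unproven, every protein on that hook would repeat the false message.

**Worked case**

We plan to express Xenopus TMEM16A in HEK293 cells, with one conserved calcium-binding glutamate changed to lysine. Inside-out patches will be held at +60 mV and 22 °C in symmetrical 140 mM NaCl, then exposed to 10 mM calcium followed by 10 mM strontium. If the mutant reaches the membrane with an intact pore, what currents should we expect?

The two challenges enter by one route, and that route has been modified. The binding site corresponds to the hook, and the two oxygen-preferring ions to the proteins hung on it. We should therefore suspect that both currents will be small or absent, even with plentiful channels. Like the matching blot and sequence, the two traces would invite an unearned conclusion, in this case that the protein cannot function.

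A sound positive control uses the activator least sensitive to the mutation, which need not be potent on wildtype. In mouse TMEM16A, cadmium is some 1,000 times weaker than calcium, yet at millimolar levels it opens mutants that neither planned solution can, without an engineered cysteine.

The frog channel needs its own check, since cadmium blocks some channels. Compare chemically different ions on wildtype and mutant, including chelator-free cadmium from 10 µM to 10 mM. A suitable ion should give reversible current in both, and none in untransfected patches. Apply that ion at the end of every recording.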